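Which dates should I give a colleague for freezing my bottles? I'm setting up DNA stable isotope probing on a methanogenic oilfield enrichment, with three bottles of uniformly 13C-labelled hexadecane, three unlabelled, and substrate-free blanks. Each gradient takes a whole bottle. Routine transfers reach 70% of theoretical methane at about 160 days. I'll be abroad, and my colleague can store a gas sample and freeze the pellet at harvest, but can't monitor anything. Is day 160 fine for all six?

I'd spread them out, with the labelled ones later and further apart. Ask for one unlabelled bottle each on days 144, 160 and 184 (0.9, 1 and 1.15 times your norm). Ask for one labelled bottle each on days 168, 224 and 272 (1.05, 1.4 and 1.7 times).

Your 160 days describes ordinary hexadecane. Enrichments like yours can run a month or two behind on the fully labelled compound, far more than the textbook isotope effect suggests. Freeze everything together and you risk three pellets with hardly any heavy DNA. You do lose same-day replicates, but day 168 covers you if nothing slows down.

Have blank gas stored on every date too. Before extracting, work out each bottle's conversion as (moles of methane minus blank) / (12.25 × moles of hexadecane). Pair the closest values across treatments, ignoring age, and look for taxa enriched in heavy fractions against that partner. Be wary of cross-feeding in anything that has plateaued.

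The evidence is sparse and my spacing is a judgement, so use your gas results to adjust next time.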